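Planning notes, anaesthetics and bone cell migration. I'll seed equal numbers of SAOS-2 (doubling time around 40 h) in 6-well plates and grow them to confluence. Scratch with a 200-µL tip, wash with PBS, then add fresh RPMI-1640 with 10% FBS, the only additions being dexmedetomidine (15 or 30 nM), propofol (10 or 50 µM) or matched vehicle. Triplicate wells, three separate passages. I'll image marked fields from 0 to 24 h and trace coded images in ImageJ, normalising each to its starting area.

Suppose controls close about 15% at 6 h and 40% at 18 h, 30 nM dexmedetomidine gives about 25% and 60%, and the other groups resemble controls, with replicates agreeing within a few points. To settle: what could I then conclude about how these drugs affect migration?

The main alternative to consider is that dexmedetomidine fills the gap by making cells divide more, since you have 10% serum and no mitotic inhibitor. Picture a cell at the new edge. It has been crowded and cycling slowly, then suddenly loses its neighbours, is rinsed and receives fresh serum. Within the first hour or so it can begin spreading and crawling. If it is also prompted to leave G1, it must still replicate its DNA and pass through G2, so it will not deliver an extra daughter by 6 h.

Even at the full 40 h doubling rate, numbers rise only about 11% in 6 h and 37% in 18 h. Explaining ten extra points of closure at 6 h would take something like a doubling of divisions almost immediately, with the daughters efficiently feeding the gap. That is implausible, yet half of your final advantage is already present by then. Division could contribute to the later difference, but is unlikely to explain the overall effect.

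The cell may also see less propofol than you add, because serum albumin binds much of it and some can be lost to plastic. The free concentration could be several-fold lower than nominal. This limits comparisons with serum-free work, but the result still holds for the doses in your medium.

You could therefore conclude that 30 nM dexmedetomidine increases SAOS-2 collective migration under these conditions, with closure roughly 1.7 times control at 6 h and 1.5 times at 18 h. The early reading is your strongest evidence. Neither 15 nM dexmedetomidine nor propofol at a nominal 10 or 50 µM has a detectable effect. You would only need EdU labelling or a division block if you wanted to quantify any contribution of proliferation to the later closure.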